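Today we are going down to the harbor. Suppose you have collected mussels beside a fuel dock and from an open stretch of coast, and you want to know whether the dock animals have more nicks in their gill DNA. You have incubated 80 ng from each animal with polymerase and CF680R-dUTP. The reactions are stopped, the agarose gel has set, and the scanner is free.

Most of you would load now and trust the gel to remove the leftover dye. It does carry the free nucleotide away. But that reagent also brings fluorescent impurities that run right where genomic DNA runs. You could get a handsome band with no mussel DNA in the tube!

Think about the arithmetic. If the true signals are one and three, and impurities add one to each, you see two and four. A tripling has become a doubling, and no standard curve will undo it.

So first send every reaction through a P30 gel-filtration spin column. DNA comes out, and small molecules stay behind. Make two controls with all the dye, one missing DNA and one missing polymerase, and run them before and after cleanup. The size of this background is poorly documented, so that is how you learn yours. If the cleaned controls still light up, clean again.

Finally, subtract the no-polymerase reading, normalize to DNA measured after the column, and report the dock animals relative to the coastal ones.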